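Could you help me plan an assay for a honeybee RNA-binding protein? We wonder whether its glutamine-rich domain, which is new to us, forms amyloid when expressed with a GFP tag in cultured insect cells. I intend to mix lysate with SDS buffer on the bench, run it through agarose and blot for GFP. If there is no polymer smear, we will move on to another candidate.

Add a boiled lane before you drop anything. Amyloid can be invisible in unheated samples: polymers of Ogataea methanolica Sup35N-YFP expressed in budding yeast enter agarose only after boiling, which they partly survive. Your bee domain could behave quite differently, and boiling dissolves some other amyloids, so keep the unheated lane too.

Spin the lysate at 1,600 g for 10 minutes and bring the supernatant to 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol. Then comes the essential step: boil half for 7 minutes while the rest spends 7 minutes at room temperature. Run both on 1.8% agarose with 0.1% SDS, and verify that a known heat-sensitive amyloid collapses on that gel.

I would treat a smear in either lane as evidence, even one that outlasts boiling. It falls short of proof, so look in cells for assemblies that both bind thioflavin T (30 μM, 20 minutes) and resist 10% 1,6-hexanediol (10 minutes, with permeabilization).

If either lane smears, keep the candidate and take it to the microscope.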